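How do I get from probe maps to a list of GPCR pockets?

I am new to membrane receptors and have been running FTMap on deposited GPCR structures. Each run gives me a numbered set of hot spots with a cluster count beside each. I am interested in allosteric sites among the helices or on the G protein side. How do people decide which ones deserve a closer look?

Go by where a pocket ranks in its own structure. You will read that a druggable hot spot needs 16 clusters, but that figure comes from soluble proteins. Apply it here and you can expect to lose about two in five real sites, some of which bind potent ligands with just 7 to 13 clusters. The likely reason is partly that the supply of clusters is limited, and orthosteric and lipid sites use up a share.

Start by trimming each model to its seven-helix domain and rebuilding incomplete side chains. Otherwise probes collect on irrelevant domains and in false holes.

Submit that model to both FTMap and FTSite. The former orders single hot spots by cluster count, while the latter merges neighbors and orders them by contacts with the protein. Keep anything in either top three. FTMap counts from zero, so that means 0, 1 and 2.

Give the leftovers a second chance. Where hot spots occupy one cavity with centers within about 5 Å, add their counts and keep the pocket if it now places third or better. Support for this is only anecdotal, so inspect the cavity yourself.

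Repeat for every structure of your receptor, as conformation can change a count about twofold. One pass is enough. Counts can set priorities, but no lower cutoff has been validated. Then overlay the crystallographic ligands and lipids to label their sites, which frequently come first.

Test your setup on relatives with known modulators, scoring a hot spot within 5 Å of the deleted ligand as a hit. If you miss sites, allow more ranks for that family. Deep class C pockets may require going down to sixth.

What you get are candidates, with an unknown false-positive rate. Structures solved without a modulator may reveal less, and a blank on the lipid-facing surface rules nothing out, because neither program is parameterized for it.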